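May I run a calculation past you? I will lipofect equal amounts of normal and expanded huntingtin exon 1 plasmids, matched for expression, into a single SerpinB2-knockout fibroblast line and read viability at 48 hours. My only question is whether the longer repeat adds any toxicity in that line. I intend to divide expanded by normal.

Your ratio is the right one. Normal huntingtin is itself toxic to these knockouts, which causes trouble when people divide by it to compare lines or assess rescue, because the shared harm vanishes. You are asking only what the expansion adds within one line, at matched dose and expression, so the common costs of delivery and expression are exactly what you want to cancel.

Calculate expanded viability over normal viability for each independent transfection, and take a ratio consistently below one as added toxicity from the expansion.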